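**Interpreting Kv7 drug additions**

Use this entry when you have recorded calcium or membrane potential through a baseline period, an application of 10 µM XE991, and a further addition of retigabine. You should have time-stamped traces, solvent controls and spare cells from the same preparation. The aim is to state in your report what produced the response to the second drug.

1. Profile Kv7 subunits by qPCR, backed by staining, because the blocker dose alone cannot exclude Kv7. Channels containing Kv7.5 keep about half their current and can exceed baseline with retigabine. Kv7.4 stays largely suppressed.

2. Estimate the surviving fraction, u = 1/(1 + concentration/IC50), to see what the opener has to work on. Use about 60 µM for Kv7.5 and 1–5 µM for the other subunits. Substitute measured inhibition whenever possible, because the equation is approximate.

3. Multiply u by retigabine's fold enhancement at your working voltage. Anything near one or higher means Kv7 could account for reversal.

4. Clamp cells in vehicle (Iv), blocker (Ix) and both drugs (Ir), alongside a Kv7.4 control. Full rescue gives (Ir − Ix)/(Iv − Ix) = 1. This step matters most, since labs disagree and your preparation may behave differently.

5. Follow voltage and calcium together, because rescue should repolarize cells and fade with stronger block. An effect that outlasts confirmed near-complete block points to another target, though rescue itself never excludes one.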